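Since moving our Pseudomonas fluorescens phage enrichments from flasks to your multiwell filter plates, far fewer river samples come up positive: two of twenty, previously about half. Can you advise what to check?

Check first how much river water each enrichment now receives. A flask often takes 10 to 50 mL and a well only about 0.2 mL, so a phage present at one particle per 5 mL would be in nearly every flask but only about 4% of wells. That alone could explain your drop. The remedy is to concentrate 50 to 100 mL of clarified water by 100 kDa ultrafiltration, or overnight in the cold with 10% PEG 8000 and 1 M NaCl, and divide the concentrate among several wells.

If your wells stand in the sample, phages must diffuse through the membrane, so exclude trapped bubbles and agitate gently. Seal these wells with adhesive PCR film, because under a loose lid they can lose liquid and give lower titres despite touching the water. Breathable film may allow the same loss. Aerobes can still amplify phage when sealed this way, but check your strain over water spiked with a known phage.

If you pipette the sample into the wells, poor aeration is the next suspect, because P. fluorescens quickly runs short of oxygen in full, static wells. Fill them no more than halfway, use a breathable seal, and shake in a humid box. In either setup, grow at 25 to 28 °C, start with log phase cells at an OD600 of about 0.05, and keep the final medium strength as it was in your flasks, with 1 to 2 mM each of calcium and magnesium.

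You may also be losing phage at harvest, as this species readily forms biofilm that clogs membranes. If wells drain slowly or unevenly, grow the enrichments in an ordinary deep-well plate, pellet the cells, and filter only the supernatant.

To tell these apart, run a few known positive waters in your original flask setup, in shaken tubes at the well volume, and in the filter plate. If only the flasks work, volume is the problem. If the small tubes work too, titre a known phage before and after passage through a fresh well and one that has held an overnight host culture, rinsed first. Good recovery from both points to growth conditions, including liquid loss if the cultures have shrunk.

If your phages are simply scarce, enrich 10 mL samples in 50 mL tubes and keep the plates for filtering. Meanwhile, passage any saved negative filtrates once more on fresh host, which may rescue weak positives.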